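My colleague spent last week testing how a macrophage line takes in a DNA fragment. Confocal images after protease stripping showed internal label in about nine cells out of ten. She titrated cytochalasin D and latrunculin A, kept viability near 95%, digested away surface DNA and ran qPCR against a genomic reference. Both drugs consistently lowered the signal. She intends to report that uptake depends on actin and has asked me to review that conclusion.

Her reading is sound. Bulk inhibitor assays become misleading when only a tiny share of cells, around 1%, takes up DNA. In that setting, a drug that damages membranes can apparently let enough DNA into the remaining cells to hide inhibition or raise the total many times over, even after surface digestion.

In her cultures, however, nine cells in ten already take up the fragment. Leakage adds roughly kd/f to the treated-to-control ratio, where d is the newly leaky fraction, f the competent fraction and k the relative DNA load of a leaky cell. Even if 5% of her cells became leaky and each held a normal load, the addition would be 0.05/0.9, or about 0.06. It would also push the ratio upward, so it could not have created her decreases.

She can analyze the experiment in the ordinary way, without sorting or further dose finding. She should normalize to the genomic reference, divide by the vehicle control and report variation among independent replicates. Agreement between two differently acting drugs supports her statement that uptake depends on actin.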